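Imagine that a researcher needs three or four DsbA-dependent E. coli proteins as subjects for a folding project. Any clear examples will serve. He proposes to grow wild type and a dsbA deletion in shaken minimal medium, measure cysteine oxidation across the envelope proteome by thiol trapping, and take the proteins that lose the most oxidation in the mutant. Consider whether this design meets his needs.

Question 1. When does a comparison of this kind mislead?

It misleads when a small change is taken to mean that a protein does not use DsbA. With good aeration, OmpA and certain other substrates are still substantially oxidized in the deletion strain. Someone compiling a full inventory, or judging one weakly responding protein, should also compare the strains after growth in completely full 15 mL screw-cap tubes, where oxygen is limited.

Question 2. Which fact decides whether he needs those extra cultures?

Any few clear examples will serve him. The masking affects only some proteins, and others plainly lose oxidation in an aerated mutant. It causes substrates to be overlooked, but it does not undermine a large loss that he can see. Missing OmpA therefore costs his project nothing.

Question 3. How should he proceed?

He should harvest replicate flasks directly into ice-cold trichloroacetic acid at 10% (w/v) final, trap all samples alike, and leave the weak responders unclassified. He should keep the aerated design and follow up the three or four largest reproducible losses.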